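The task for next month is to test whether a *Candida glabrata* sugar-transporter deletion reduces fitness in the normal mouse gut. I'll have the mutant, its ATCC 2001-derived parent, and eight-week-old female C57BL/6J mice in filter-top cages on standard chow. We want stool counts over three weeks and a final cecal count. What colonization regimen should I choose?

Fitness here means holding on against competitors, so the competitors are part of the assay. Anything that eases establishment by removing them can also remove the pressure that exposes a weakness. Keeping them, however, may leave even a healthy strain barely detectable.

If I use antibiotics, I'll disturb bacteria that may compete for the same sugars. The mutant could then keep pace with its parent, and I'd wrongly dismiss the transporter.

So I'll begin with plain water and a single gavage of 10⁸ cells. This can sustain roughly 10³ CFU/g in the cecum to day 21, although the support comes from just one facility. In other hands, similar doses vanish in 2–6 days, and the reason hasn't been tested.

The parent goes first, in several cages, with separate saline controls. I'll sample about twice a week, treating early positives as possible passing inoculum. At the hoped-for burden, 50 mg in 1 mL gives only five colonies per 0.1 mL, so I'll spread several undiluted plates.

If most mice plateau and are positive on day 21, and controls aren't, I'll run the comparison, scoring clearance alongside log CFU/g. If not, I'll check inoculum viability and sensitivity. Only for real clearance would I consider ampicillin at 1 mg/mL in the water, accepting that it could hide the defect.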